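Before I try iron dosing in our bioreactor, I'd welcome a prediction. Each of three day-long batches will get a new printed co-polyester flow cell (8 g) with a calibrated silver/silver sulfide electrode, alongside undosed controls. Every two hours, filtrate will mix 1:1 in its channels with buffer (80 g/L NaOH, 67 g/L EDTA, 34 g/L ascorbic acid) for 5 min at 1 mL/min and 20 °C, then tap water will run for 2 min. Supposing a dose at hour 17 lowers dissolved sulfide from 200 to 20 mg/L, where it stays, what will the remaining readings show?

Alkaline sulfide measurement was developed for inert vessels that neither react with the buffer nor retain sample. Co-polyester is less inert, since hydroxide hydrolyses its ester bonds. Here, however, each new cell sees at most about 1 M NaOH for roughly an hour in total, at 20 °C, with rinses between exposures. That should cause only slight surface etching, far too little to open leaks or deplete the flowing alkali.

Memory of the earlier samples is another possibility. Carrying over 10% would make 20 mg/L read as 38. Yet neutral H₂S, the form that enters plastics, is virtually absent at this pH, and a 2 mL rinse followed by about 5 mL of fresh mixture should clear small channels well.

Iron sulfide could inflate readings if it passed the filter and dissolved in the EDTA buffer. It generally aggregates and is retained, however, so clear filtrate should contribute little.

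The remaining readings, at hours 18, 20, 22 and 24 if sampling starts at zero, should therefore sit near 20 mg/L, with the electrode about 29 mV more positive than before dosing. The drop should appear in the first post-dose sample, provided the filtrate line is flushed, while undosed controls continue their previous course.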